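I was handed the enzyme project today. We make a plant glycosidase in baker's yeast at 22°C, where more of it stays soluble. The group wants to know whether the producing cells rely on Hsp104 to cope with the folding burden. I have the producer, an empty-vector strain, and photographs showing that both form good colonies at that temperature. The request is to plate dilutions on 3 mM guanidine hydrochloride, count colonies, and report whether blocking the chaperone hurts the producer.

Guanidine becomes much harder on yeast in the cold. Ordinary cells that barely notice 3 mM at 30°C may form no colonies at 22°C, so an empty producer plate would tell me nothing about its chaperone needs.

Could I run this at 30°C? That would be easiest, but it changes how the enzyme folds, which is the question. I will use an incubator held at 22°C and find a dose there. I know of only qualitative evidence from a few lab strains, so I cannot assume a useful dose exists.

I will pour 0, 0.5, 1, 2 and 3 mM plates and spot serial dilutions of both strains. A quick streak could look fine and mislead me about sparse platings. The empty-vector strain is my wild-type reference, and it also goes on this batch at 30°C to check my pouring.

I will photograph everything on matching days for colony size, then hold the plates for slow growers. Plating efficiency will be the count with drug over the count without, each adjusted for dilution. I want the highest dose that still gives isolated colonies reliably.

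Next I need proof that this dose inhibits Hsp104, or a negative answer is worthless. I will take a [PSI+] reporter through single-colony passages at 22°C and score curing on drug-free plates beside an untreated line. It has to divide for those passages to count. If every tolerated dose fails, I will turn to dominant-negative Hsp104.

For the comparison itself, I will divide each strain's growth on drug by its growth off drug and ask whether the producer's ratio is lower. If the reference hardly grows, I must reduce the dose before scoring.

Even a clear difference could reflect another action of guanidine. I will start deleting HSP104 in both strains now, and claim dependence only if the deletion reproduces the producer's defect without drug.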